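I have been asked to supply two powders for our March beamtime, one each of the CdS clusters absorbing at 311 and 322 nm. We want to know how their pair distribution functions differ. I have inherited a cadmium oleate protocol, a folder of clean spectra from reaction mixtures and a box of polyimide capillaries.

Those spectra say nothing about what survives isolation. Oleate clusters can partly become ordinary quantum dots during purification, and I could mistake their longer-range order for an isomer difference. I will therefore make the precursor with phenylacetic acid from the outset.

My starting conditions are the oleate ones, adjusted as needed: 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. I will incubate at 4 °C for the 311 nm form and 60 °C for the 322 nm form until absorption levels off.

The support for phenylacetate is qualitative and labs disagree, so an aliquot goes through first. After every wash and after drying, its peak must stay put and about 10 nm wide, with nothing new to the red.

Temperature needs its own plan, because powders can go from 322 to 311 nm at 15 °C and reverse at 50 °C. One cold box will not preserve both. I will vacuum-dry quickly, control each sample's temperature through to the scan, measure promptly and retake the spectra afterward.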